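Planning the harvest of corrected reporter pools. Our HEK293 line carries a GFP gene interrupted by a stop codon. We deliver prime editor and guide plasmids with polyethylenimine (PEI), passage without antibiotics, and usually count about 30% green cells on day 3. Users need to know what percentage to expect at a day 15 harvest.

1. Plan for well under 30%. The correction is permanent, but corrected cells probably took up the most PEI and DNA, and so die or lag. Falling d doublings behind changes a fraction p to p/[p + (1 − p)2^d], so one lost doubling would leave 18%.

2. Count every third day until readings level off, because evidence on the size of the loss is thin. Record retention as late fraction over early fraction.

3. Sort green and dark cells, let them recover, and mix green 1:1 with dark and, separately, parental cells. Steady ratios over twelve days implicate delivery rather than the edit.

4. Grow cultures with and without selection for the reporter's marker, since silencing also removes green signal.

5. Try gentler reagents, judging by late yield, because some loss usually remains.

6. If yield still falls short, integrate the editor and guide by piggyBac under continuous selection. Use the CAG promoter, since an integrated CMV editor can underperform transient delivery. If editing is low after a week, check editor expression before changing guides.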